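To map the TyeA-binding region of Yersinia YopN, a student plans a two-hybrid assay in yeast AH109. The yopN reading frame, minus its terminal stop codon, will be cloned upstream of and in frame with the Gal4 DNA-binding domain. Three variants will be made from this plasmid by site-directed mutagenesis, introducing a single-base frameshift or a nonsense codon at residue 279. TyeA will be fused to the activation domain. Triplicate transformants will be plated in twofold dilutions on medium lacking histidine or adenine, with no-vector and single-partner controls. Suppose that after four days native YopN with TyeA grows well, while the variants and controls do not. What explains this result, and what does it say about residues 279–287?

The variants fail because they no longer carry the Gal4 DNA-binding domain, so the result says nothing about whether residues 279–287 bind TyeA.

The cause is the order of the fusion. Ribosomes must translate through yopN to reach the Gal4 sequence. A nonsense codon at residue 279 stops them before they get there, and a single-base frameshift puts everything downstream, including Gal4, out of frame. Each variant therefore encodes a truncated or altered YopN that cannot sit on the reporter promoters. Even if it bound TyeA perfectly, HIS3 and ADE2 would stay off, and all three replicates would look like the negative controls.

One might suspect that the mutant proteins are poorly expressed or degraded in yeast. That would have to be considered for intact fusions, but here even abundant, stable protein would give no growth. An anti-Gal4 blot would show no variant fusion, which could easily be misread as instability.

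The native result remains valid. Growth with both partners, and none with either alone, supports a YopN–TyeA interaction.

To test the region, the student should rebuild the baits with the DNA-binding domain at the N-terminus of YopN, for example in pGBKT7, so that it is translated before the mutation is reached. If those variants accumulate like the native fusion and still fail to support growth, that would indicate that the native sequence from residue 279 onward is needed for binding.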